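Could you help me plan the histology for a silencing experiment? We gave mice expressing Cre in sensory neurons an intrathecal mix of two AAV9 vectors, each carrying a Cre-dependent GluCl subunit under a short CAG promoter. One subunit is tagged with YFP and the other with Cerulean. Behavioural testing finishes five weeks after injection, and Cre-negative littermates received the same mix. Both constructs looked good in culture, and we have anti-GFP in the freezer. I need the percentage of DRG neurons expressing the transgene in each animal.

Plan to count by amplified in situ hybridisation, such as RNAscope, for the tag's mRNA. After intrathecal delivery, each neuron may hold so little tagged GluCl that even anti-GFP cannot separate positives from negatives, however good the cultures looked. Your percentage would then depend on the cutoff and probably be too low. Hybridisation does not rely on protein accumulating.

1. Before culling, order the kit, an eGFP probe, and positive and negative control probes. The eGFP probe recognises YFP and Cerulean, but confirm the match if yours are recoded.
2. Cut fixed DRG cryosections under RNase-free conditions, including the injected littermates. Collect spinal cord too.
3. Pretreat with hydrogen peroxide and protease, then hybridise for two hours at 40°C. Run the negative probe identically on matching sections, and check RNA quality with the positive probe.
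4. Amplify, develop with Fast Red or a tyramide fluorophore, and costain for a neuronal marker.
5. Image at fixed settings, outline neurons and measure their probe intensity. Call a neuron positive above the mean plus two standard deviations of the negative-probe background.
6. Score roughly 300 or more neurons per mouse and divide positives by the total.
7. Score the injected Cre-negative mice the same way to measure leak, which uninjected tissue cannot show.
8. Check that positives fit your target population by size or Cre-reporter overlap, and probe the cord for spread.

Report the percentage of neurons containing mRNA for either subunit. The probe cannot tell the tags apart or establish that a functional channel has formed.

The evidence against antibodies here is qualitative and thin, so the size of any undercount is unknown. You could rely on yours if a pilot on injected tissue shows clearly separate positive cells and agrees with hybridisation on neighbouring sections.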